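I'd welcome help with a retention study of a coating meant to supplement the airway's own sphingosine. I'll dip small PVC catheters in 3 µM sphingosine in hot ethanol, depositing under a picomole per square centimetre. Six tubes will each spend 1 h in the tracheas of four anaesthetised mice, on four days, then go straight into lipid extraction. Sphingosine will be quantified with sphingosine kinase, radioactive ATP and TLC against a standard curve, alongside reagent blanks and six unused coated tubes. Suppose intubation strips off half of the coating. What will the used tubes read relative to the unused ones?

The used tubes will probably read well above the expected 50%, and could match or exceed the unused ones.

An hour in the trachea leaves mucus and epithelial cells on a catheter, and these contain the mouse's own sphingosine. Direct extraction collects it along with the coating, and the kinase and TLC cannot distinguish identical molecules. A small catheter has roughly half a square centimetre of surface, so you start with under about 0.5 pmol and lose under 0.25 pmol. Tissue contains, very roughly, one to tens of picomoles per milligram, so a fraction of a milligram of adhering material could replace everything lost. Neither reagent blanks nor unused tubes contain this background. These amounts may also approach your detection limit, making the ratio noisy.

Intubating with solvent-dipped tubes would measure the pickup, although subtracting a variable background from so small a signal will be imprecise. To measure retention, coat with deuterated sphingosine and quantify it by LC-MS/MS, pooling tubes if needed. The labelled compound should then show the true 50%.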